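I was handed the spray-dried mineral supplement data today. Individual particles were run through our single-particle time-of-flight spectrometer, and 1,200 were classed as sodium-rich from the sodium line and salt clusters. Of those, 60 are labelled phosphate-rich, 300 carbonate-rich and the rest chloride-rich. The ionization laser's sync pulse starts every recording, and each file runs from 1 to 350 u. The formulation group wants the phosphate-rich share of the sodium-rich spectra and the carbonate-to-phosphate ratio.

Before dividing, I should ask whether the way the spectra were recorded could have kept one subtype out of the sodium-rich class.

That can happen on instruments like Cassini's dust analyzer, where recording starts either on the impact charge or on the arrival of an abundant ion. When Na⁺ starts the recording, its own line is missing. Chloride and carbonate grains are still recognized by their clusters, but phosphate grains apparently fall out of the class. With such data I would tabulate subtype against trigger mode and, given a strong association, compare subtypes only among impact-triggered spectra.

Here the laser pulse starts every recording, before any ion arrives, and all files begin at 1 u. The position of Na⁺, at 23 u, is therefore always covered. No acquisition mode takes that line away from the classifier, so I have no modes to compare and no reason to set spectra aside. The whole class is the right denominator, and the ordinary calculation applies.

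1. I take all 1,200 sodium-rich spectra as N and the 60 phosphate-rich ones as k. The share is p = k/N = 0.050, or 5.0%.

2. I calculate the standard error as √[p(1−p)/N] = √(0.05 × 0.95/1,200), which is about 0.6 percentage points.

3. Sixty events are enough for an approximate 95% interval of 1.96 standard errors on either side, giving about 3.8% to 6.2%. With only a handful I would use an exact binomial interval.

4. I form the carbonate-to-phosphate ratio directly from the full counts, so it is 300/60, or five to one.

5. I send the group both figures with the counts and class criteria, explaining that they describe numbers of recorded particles and are not mass fractions.

The headline will be 5.0 ± 0.6% phosphate-rich, with no correction applied.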